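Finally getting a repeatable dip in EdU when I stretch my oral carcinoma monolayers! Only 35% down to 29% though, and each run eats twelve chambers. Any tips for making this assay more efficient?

I'd work on enlarging the effect first, since doubling it cuts the replicates needed roughly fourfold. If stretch blocks S phase entry, cells already replicating keep labelling for hours and hide it. Try one pilot at 8, 16 and 24 hours with matched static controls, giving 10 µM EdU for only the final 30 to 60 minutes.

Stretch can also activate growth-promoting FAK, partly masking a junctional brake. Try 10 µM PF-573228 in stretched and static chambers, from two hours before stretch until fixation. This may not hold in your line, so check that stretch raises FAK pTyr925 and that inhibition prevents this and deepens the dip.

Then spend chambers on independent days. Two or three per condition, seeded from one suspension, is usually enough for a run. Analyse the paired differences across runs, and use the variation in your existing data to decide how many you need.

Count about 3,000 to 5,000 nuclei per chamber automatically, which brings counting error below one percentage point. Spread the fields across the central, evenly strained area and record local density, since crowding alone can shift EdU by as much as your effect.

You can also cut each fixed membrane into pieces for extra stains such as p27, phospho-Rb or YAP, though the pieces still count as one replicate. Staining them face down on 30 to 50 µl drops on Parafilm saves plenty of click reagent.

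If the dip stays small, try another day at confluence or 2 to 5% serum, since strong mitogen signalling may be overriding it.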